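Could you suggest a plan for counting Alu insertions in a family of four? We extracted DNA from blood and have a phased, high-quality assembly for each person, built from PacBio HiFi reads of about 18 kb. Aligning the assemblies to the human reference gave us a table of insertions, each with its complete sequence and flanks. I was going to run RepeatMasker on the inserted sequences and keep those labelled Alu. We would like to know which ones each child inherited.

Your approach is right for these data.

Extra positional filters are needed when insertions are inferred from reads that partly match an Alu consensus. Reads from the related 7SL RNA loci can then mimic Alu, so candidates within 200 bp of those loci are excluded. Calls based only on pairs also need about a fragment length of clearance from reference Alus, although long split reads do not.

You have each insertion assembled in full between its flanks. A resident 7SL or Alu copy simply aligns to its reference counterpart, and nothing is inferred from mate spacing. Those masks would only cost you real variants.

Go ahead as follows.

1. Classify the inserted sequences with RepeatMasker and retain those consisting mainly of an Alu.
2. Record poly(A) tails and target site duplications as evidence of retrotransposition.
3. Merge equivalent sites across the eight haplotypes by position and sequence.
4. Compare each child's haplotypes with the parents', inspecting the spanning reads wherever an insertion seems to be missing from both parents.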